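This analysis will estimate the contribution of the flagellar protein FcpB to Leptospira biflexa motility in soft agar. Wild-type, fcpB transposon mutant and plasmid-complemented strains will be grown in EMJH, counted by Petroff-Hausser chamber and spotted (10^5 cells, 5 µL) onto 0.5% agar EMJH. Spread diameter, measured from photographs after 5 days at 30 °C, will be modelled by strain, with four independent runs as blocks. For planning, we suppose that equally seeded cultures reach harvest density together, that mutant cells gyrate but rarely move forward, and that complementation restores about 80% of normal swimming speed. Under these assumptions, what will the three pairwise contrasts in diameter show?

Spread over five days depends on multiplication as well as swimming, so a slow-growing strain could look less motile. Here, however, equally seeded cultures reach harvest density together and the inocula are counted. Any remaining growth difference is too small to rival an almost complete loss of forward movement, so diameter will be read as motility.

Wild type will spread much farther than the mutant, which will grow as a compact patch near the inoculation spot. The complemented strain will also clearly exceed the mutant. The third contrast will be the smallest, with the complemented strain probably slightly below wild type, a gap that four runs may not resolve. This pattern will attribute the spreading defect to loss of FcpB.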